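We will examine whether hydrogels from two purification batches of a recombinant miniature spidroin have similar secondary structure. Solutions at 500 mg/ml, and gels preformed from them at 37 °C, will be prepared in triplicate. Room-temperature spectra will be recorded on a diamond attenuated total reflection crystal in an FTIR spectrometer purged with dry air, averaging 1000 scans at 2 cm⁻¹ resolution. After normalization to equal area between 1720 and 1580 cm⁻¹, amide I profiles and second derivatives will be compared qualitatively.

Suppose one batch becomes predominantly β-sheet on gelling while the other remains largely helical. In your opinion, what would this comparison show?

The contrast you describe should be conspicuous in amide I. A predominantly β-sheet gel will absorb strongly around 1620–1630 cm⁻¹, perhaps with a weak feature near 1695 cm⁻¹, whereas a helical gel will keep its maximum near 1650–1655 cm⁻¹. That separation is far larger than your resolution.

One consideration is that the ATR beam penetrates further at lower wavenumbers, favouring the β-sheet side of the band. Depth scales approximately with wavelength, so the gain between 1655 and 1625 cm⁻¹ is only about 2%. Refractive index changes across the band add some distortion, but both batches are measured at the same concentration on the same crystal and will be affected similarly. This cannot plausibly exchange the dominant peak in just one batch.

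Water also absorbs near 1640 cm⁻¹, and purging removes only the vapour. At 500 mg/ml, however, protein should provide most of the signal, and the broad liquid water band is suppressed in the second derivative. Subtracting buffer is worthwhile, but modest differences in hydration would neither create a distinct β-sheet peak nor conceal a dominant one.

I would read your result as a real difference in secondary structure between the two batches of gel. If the starting solutions are both helical and look alike, the batches differ in how far they convert during the same incubation. If the solutions already differ, the divergence arose earlier, during purification, concentration or storage. The helical gel would also show that this material can set without most of its protein becoming β-sheet, although a minor β-sheet fraction could still form the network. The spectra would not identify the cause or tell you which batch is typical, but they would show that these two preparations do not give structurally equivalent gels under your conditions.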